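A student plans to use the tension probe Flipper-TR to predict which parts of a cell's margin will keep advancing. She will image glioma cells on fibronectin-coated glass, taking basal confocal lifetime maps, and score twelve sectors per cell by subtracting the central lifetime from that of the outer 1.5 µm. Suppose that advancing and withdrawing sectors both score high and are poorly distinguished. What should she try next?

Her score comes from a boundary where one structure adjoins another. A measurement that takes in both will lend the first some properties of the second. Thus an extract of a whole ant can suggest that bacteria live on its surface when they actually inhabit its gut.

In her images, the unintended contributor is free upper membrane, which reads some 0.25 ns higher than membrane adhering to glass. It is the probable reason that the outer 1–2 µm is elevated even at retracting or actin-arrested edges. Every sector's score is raised, and she might abandon the probe as unrelated to movement.

She should reanalyse the same images for how far the elevation extends. Behind retracting edges it ends within a few micrometres, whereas behind protrusions it declines roughly linearly over 10 µm or more. She can pool the withdrawing sectors, find where their profile flattens, and remove that width everywhere, beginning with 2–3 µm. The slope from that cutoff to 10–12 µm is the predictor to test.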